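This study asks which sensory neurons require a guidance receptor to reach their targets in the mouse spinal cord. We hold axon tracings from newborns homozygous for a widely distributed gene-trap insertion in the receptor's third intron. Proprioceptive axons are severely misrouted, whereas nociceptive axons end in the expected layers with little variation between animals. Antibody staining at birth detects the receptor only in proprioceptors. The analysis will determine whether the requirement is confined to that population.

The conventional analysis would treat trap homozygotes as nulls, but their coding exons remain, and splicing past the cassette could provide all the receptor that nociceptors need. Neither severe proprioceptor defects nor low variance excludes this.

Our primary test will therefore use a germline deletion. Males carrying a floxed early exon whose loss shifts the reading frame will be mated to Sox2-Cre females. We will backcross for five generations, remove Cre, intercross, and confirm protein loss by western blot with a validated antibody.

Both projections will be scored in deletion, trap and wild-type newborns on one background, with heterozygotes analyzed separately. Nociceptor misrouting in the deletion will establish a shared requirement, while normal targeting will support selectivity. Because phenotypes are only indirect evidence of residual function, we will also assay correctly spliced transcript and full-length protein in the trap.

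Expression will be reassessed in whole neurons across embryonic stages using a tagged allele, since staining at birth could miss early or axonal protein. Interim reports will state that no nociceptor defect was detected with this allele.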